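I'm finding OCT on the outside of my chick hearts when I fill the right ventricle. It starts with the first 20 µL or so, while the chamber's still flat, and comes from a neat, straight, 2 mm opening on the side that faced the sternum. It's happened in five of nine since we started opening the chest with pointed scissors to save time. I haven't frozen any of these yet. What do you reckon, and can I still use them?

Those are almost certainly scissor cuts. The right ventricle lies just behind the sternum, and a straight opening that leaks while the chamber is flat was there before you filled it. Overfilling would balloon the wall first and leave a more ragged tear.

You can still use all five for histology and, provided the cut goes no deeper, left ventricular and septal measurements. Exclude them from right cavity measurements, and from right wall thickness comparisons too, since an unfilled wall reads thicker. Keep them cold and moist, and freeze them as soon as you can. Blot the slit, lay its edges together, ease in just enough OCT to support the wall, and embed. Note where the cut lies so you can section away from it, and check whether the damaged hearts fall mostly in one group.

For the next birds, go back to your previous opening method or use blunt-tipped scissors. Enter below the tip of the sternum, lift it with forceps, and cut through the ribs along each side with the tips pointing away from the heart. Raise the breastplate and free the pericardium under direct view.

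Before filling, inspect each right wall under magnification and try a little saline, which reveals a nick without coating everything in OCT.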